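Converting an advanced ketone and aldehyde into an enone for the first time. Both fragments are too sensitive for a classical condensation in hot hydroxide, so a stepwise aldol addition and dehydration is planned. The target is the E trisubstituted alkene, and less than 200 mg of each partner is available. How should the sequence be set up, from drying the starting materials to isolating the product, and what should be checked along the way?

I would use an LDA aldol, then acetylation and DBU elimination, which usually favors the E enone. Rehearse with a cheap aldehyde, then take 10 to 20 mg of ketone through all three steps.

Evaporate both partners from toluene three times and dry under high vacuum, unless volatile. Check the aldehyde by NMR that day. Under argon, add the ketone in dry THF to 1.1 equivalents of LDA at −78 °C, aiming for 0.05 to 0.1 M. A fresh stock made from titrated butyllithium makes dosing easier. After 30 to 45 minutes, add 1.2 equivalents of aldehyde. Check TLC after 15 minutes and quench cold with acetic acid in THF, since warming encourages retro-aldol cleavage. Extract from pH 7 buffer, confirm addition by NMR and MS, and keep all diastereomers.

Acetylate in dichloromethane with acetic anhydride (3 equivalents), pyridine (5) and DMAP (0.1). Work up, then stir with DBU (3 equivalents) in THF at room temperature, watching for a UV-active spot. Wash with ammonium chloride, measure E/Z by crude NMR and chromatograph, protecting the product from light. Confirm geometry by NOE and check for epimerization.

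If ketone comes back, check enolization with a deuterium quench. If that is complete, try adding zinc chloride before the aldehyde. If not, try LiTMP (2 equivalents), warming only to −50 °C for 20 minutes before recooling. With complex ethyl ketones, letting this enolate rise above −30 °C can give more Z enone after elimination, possibly by changing the aldol diastereomer mixture. For sluggish elimination, use more DBU (up to 35 equivalents, overnight) or the mesylate, or Martin sulfurane on the alcohol if base causes damage.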